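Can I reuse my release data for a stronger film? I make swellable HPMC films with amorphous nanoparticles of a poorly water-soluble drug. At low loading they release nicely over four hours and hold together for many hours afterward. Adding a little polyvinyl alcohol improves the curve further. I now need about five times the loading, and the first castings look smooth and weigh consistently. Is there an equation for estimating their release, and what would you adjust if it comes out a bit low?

Measure it directly, because it could be far more than a bit low. Higuchi scaling divides your released fraction by √5, and the seemingly pessimistic assumption of unchanged mass divides it by five. Both can overshoot severalfold. The stronger film can release fewer milligrams, probably because the particles dissolve faster than drug leaves the gel and the excess precipitates there.

Here is the order I would work in.

1. Run the target loading now, beside a low-load control, and assay the drug content of each.

2. Time complete disintegration in simulated saliva. Around nine hours would worry me, while six or so can be workable. There is no established cutoff.

3. Set up your assay for a few percent release. Multiply measured payload per area by area and fraction released, then divide by medium volume to get the concentration. Add standards below that and barely dilute your first samples.

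4. Graph the full time course in percent and in mg/cm². An early plateau or reduced mass points toward precipitation. Assay the used film, look for crystals by X-ray diffraction, and check total dose per volume against measured solubility in case the bath is simply saturated.

5. If release crashes, replace the HPMC. This is by far your most useful change. Faster-disintegrating pregelatinized or hydroxypropyl starch can bring release back to most of the payload, even in a thicker film. Recheck content uniformity and crystallization in storage, as both can suffer in heavily loaded hydroxypropyl starch.

6. Leave small tweaks until last. Your polyvinyl alcohol benefit may vanish at high loading while costing you entrapment. The same goes for alginate, and switching plasticizer is unlikely to restore release.

The evidence covers very few formulations, the precipitation has not been directly seen, and starch differs from HPMC in several ways. Cast some intermediate loadings to find your own limit.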